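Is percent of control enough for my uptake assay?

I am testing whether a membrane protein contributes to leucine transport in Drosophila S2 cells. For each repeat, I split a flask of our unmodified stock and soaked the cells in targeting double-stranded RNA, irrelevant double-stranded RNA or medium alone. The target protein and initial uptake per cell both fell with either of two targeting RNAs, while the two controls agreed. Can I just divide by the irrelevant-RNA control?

Yes, you can. Percent of control becomes misleading when the control is itself an engineered line, such as a TetR-DOZI clone maintained on anhydrotetracycline. Its tag, regulatory cassette or selection history may have reduced transport before any knockdown begins. Both arms then carry a defect that their ratio conceals, and you need the unmodified parent to see it.

Your wells all came straight from unmodified stock, so your controls already are the parent, expressing the native protein from its own locus. Their agreement also indicates that exposure to RNA does not disturb the assay.

Within each repeat, average the technical wells, subtract background, and divide the uptake per cell for each targeting RNA by that for the irrelevant RNA. Summarise the ratios across independent repeats as a geometric mean with a confidence interval, and multiply by 100 for your graph.

A clear decrease with both RNAs supports a contribution to leucine transport. Report the extent of depletion alongside it, since any protein left over may still be doing some of the work.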